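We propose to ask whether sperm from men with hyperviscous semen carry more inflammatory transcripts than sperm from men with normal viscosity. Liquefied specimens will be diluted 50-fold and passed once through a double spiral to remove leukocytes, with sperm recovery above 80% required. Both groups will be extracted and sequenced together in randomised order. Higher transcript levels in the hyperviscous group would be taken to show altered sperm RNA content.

Batch effects are the customary objection, but joint, randomised processing answers it.

My concern is that the property defining the groups can also affect the purification. Whenever that is so, unequal contamination can masquerade as biology.

Thin semen separates well immediately. In highly viscous semen, even at this dilution, leukocyte-sized particles can move to the sperm outlet, probably displaced by surviving gel, with over four-fifths carried through. Sperm focusing is unchanged, so the recovery criterion would be met. Leukocyte RNA alone could then produce the predicted difference, and nothing could be concluded about sperm.

Viscous specimens need one or two passes simply to condition the fluid, and only subsequent passes remove leukocytes well. Please start both groups at 50 mL and give them four passes, recirculating the outer output, with a dead volume below the final 3 mL. In pilot runs, confirm that fluorescent 10-µm beads return to the inner wall. Then count actual leukocytes in every final fraction, and require both groups to meet the same purity limit before extraction.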